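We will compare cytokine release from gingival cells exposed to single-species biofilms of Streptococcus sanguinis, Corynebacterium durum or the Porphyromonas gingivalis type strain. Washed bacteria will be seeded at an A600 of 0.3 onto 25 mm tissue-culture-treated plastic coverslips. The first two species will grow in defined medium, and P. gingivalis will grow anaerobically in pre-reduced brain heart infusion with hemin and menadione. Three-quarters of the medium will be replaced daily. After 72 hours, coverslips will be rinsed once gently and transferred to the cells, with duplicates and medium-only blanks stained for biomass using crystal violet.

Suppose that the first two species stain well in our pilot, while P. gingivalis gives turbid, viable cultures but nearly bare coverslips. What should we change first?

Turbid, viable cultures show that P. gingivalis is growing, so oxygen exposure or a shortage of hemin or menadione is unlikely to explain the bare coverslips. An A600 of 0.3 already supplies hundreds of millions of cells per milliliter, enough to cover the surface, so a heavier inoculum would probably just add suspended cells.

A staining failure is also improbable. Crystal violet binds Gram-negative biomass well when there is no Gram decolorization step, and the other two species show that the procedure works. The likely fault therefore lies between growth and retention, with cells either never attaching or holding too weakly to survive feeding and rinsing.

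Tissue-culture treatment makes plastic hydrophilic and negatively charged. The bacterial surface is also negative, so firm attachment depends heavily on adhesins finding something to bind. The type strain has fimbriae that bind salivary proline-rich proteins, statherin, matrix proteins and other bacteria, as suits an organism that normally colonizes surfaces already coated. Yet those preferences do not establish that it cannot colonize plastic. The pilot tried only one starting density, shared among three very different organisms. Does that density suit this one? A crowded culture might exhaust its medium or settle loosely, but more cells might equally mean more attachment, so the set-up cannot decide the direction.

The answer is empirical. The type strain can form biofilms on treated plastic from a light inoculum, while heavy seeding tends to reduce or even prevent them. The evidence for this trend is slim and unquantified, and its cause is unknown.

Lower the P. gingivalis starting A600 to 0.01 first, leaving the surface, medium, feeding and other two species as they are. Run 0.003, 0.03, 0.1 and the original 0.3 beside it, using three independent cultures, and choose by the stain retained after rinsing, with blanks subtracted. Success is reasonably likely, and this small series will show whether the trend holds before any gingival cells are used.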